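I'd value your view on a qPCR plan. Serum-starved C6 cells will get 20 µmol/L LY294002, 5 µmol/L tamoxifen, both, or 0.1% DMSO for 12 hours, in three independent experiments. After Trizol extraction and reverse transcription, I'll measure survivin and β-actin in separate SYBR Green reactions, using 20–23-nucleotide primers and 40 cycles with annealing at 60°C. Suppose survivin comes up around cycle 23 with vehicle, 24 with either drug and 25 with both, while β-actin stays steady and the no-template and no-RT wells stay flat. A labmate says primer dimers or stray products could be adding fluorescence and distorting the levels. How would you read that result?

If this result turned out to be wrong despite clean controls, where would I look? Your labmate is right that SYBR Green reports any double-stranded DNA, so I'd start with primer dimers. They form most readily when there is no template to compete with, yet your no-template wells stay flat for 40 cycles. To shift a signal at cycles 23 to 25, dimers would have to rival the real product by then, which is very hard to square with those blanks. The flat no-RT wells likewise make genomic DNA an implausible contributor.

What neither control can see is an unintended product amplified from cDNA, because it would appear only in the real samples. To manufacture this pattern, it would have to make up much of the signal and also fall with each drug. With primers of that length annealing at 60°C, and a target that a proliferative glioma line should express well, I think that's unlikely. A constant stray product would actually compress the differences, so the true decrease would be larger. A melt curve at the end of the run and one gel lane showing the expected size would cover this at little cost.

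I'd also ask whether the drugs could lower β-actin and skew the normalisation. But it stays steady, so with equal RNA input I see no sign of a shift anywhere near the twofold to fourfold needed.

I would read this as a real decrease in survivin mRNA. Assuming near-complete doubling per cycle, each drug lowers it to about 50% of vehicle, and the combination lowers it to about 25%. The combination does more than either drug alone, but two independent halvings predict exactly a quarter, so these numbers don't demonstrate synergy. Dimers or stray products are unlikely to change that reading.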